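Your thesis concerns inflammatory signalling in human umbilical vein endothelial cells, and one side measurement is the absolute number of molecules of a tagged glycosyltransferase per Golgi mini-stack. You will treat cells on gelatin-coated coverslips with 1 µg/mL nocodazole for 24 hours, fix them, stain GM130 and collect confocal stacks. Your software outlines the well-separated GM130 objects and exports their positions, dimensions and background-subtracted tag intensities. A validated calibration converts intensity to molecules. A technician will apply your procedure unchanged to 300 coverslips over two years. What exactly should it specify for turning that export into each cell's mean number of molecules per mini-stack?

Start with what a row in the export represents. The software finds a patch of GM130 separated from other patches, whereas your result is meant to describe one mini-stack. Averaging the calibrated rows works only if each patch contains exactly one.

Nocodazole disperses the Golgi ribbon, but that does not guarantee that every link between neighbouring stacks breaks. Two stacks that stay joined, or come together during 24 hours, can receive one outline and still be well separated from everything else. If a third of your objects were pairs, the average would be a third too high. Treated and control cells could share this error, and 300 coverslips would simply make the wrong number more precise.

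Other worries are easier to settle. Your intensity calibration is validated and background is already subtracted, so neither needs another correction. GM130 marks the cis side, but the offset to the enzyme is generally small at confocal resolution. Cells arrested in mitosis lack ordinary stacks and should supply few such outlines. None of these points tells you how many stacks an outline holds.

The exported dimensions can help, because a pair should usually be longer than a single stack. Brightness is unsuitable, since it is the quantity you are measuring. Discarding large objects would lose genuinely large singles, and assuming that the commonest size represents one stack would fail if pairs predominate. You need an independent link between dimensions and stack number, established before the procedure is frozen.

Specify each cell's mean as its total calibrated molecules divided by the estimated number of mini-stacks in those same objects. Obtain that number from a fixed table converting object dimensions to average stack count, built once by matching confocal outlines to super-resolution images of identically treated cells. Joined stacks are a credible risk, though labs' results on them are mixed and their frequency here is unknown, and this table accounts for them.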